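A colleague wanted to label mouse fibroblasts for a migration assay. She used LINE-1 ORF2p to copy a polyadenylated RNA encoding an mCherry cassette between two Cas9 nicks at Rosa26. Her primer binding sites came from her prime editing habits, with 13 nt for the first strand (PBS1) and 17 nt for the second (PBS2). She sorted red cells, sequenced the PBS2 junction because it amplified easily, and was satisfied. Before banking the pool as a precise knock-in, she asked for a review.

The junction most likely to be wrong has not been read. ORF2p favors poly(A) and extends mismatched primers, so the first genomic flap can apparently start on the tail instead of PBS1. Those cells still turn red. With 13 nt, about half the PBS1 reads may carry indels while PBS2 is over 95% clean.

She should amplify each junction separately in independent experiments, keeping gel slices and analysis windows wide enough for insertions of tens of bases and deletions of 40–80 bp. Each junction's accuracy is its indel-free reads divided by its quality-passing reads. Aligning faulty alleles to the whole RNA will show whether they contain the stretch between PBS1 and the tail.

The most useful change is to rebuild with both sites near 30 nt, which can bring PBS1 to roughly 80% clean at a similar insertion rate. Going to 50 nt can cost efficiency. These figures rest on limited work in one human cell line, so she should remeasure both junctions in her fibroblasts and confirm the cassette with long reads before banking.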